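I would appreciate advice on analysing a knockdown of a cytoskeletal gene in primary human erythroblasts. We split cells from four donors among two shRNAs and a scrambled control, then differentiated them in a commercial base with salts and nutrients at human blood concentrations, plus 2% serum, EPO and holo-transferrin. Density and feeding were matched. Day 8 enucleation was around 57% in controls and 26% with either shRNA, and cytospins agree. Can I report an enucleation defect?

Yes, go ahead with the usual paired analysis. A day 8 rate near a quarter can reflect the medium when cells differentiate in a conventional base such as IMDM, even with plasma added. In that case the controls are low too. Your base is already plasma-like, its supplements are sufficient, and your controls exceed half, so there is no reason to add a medium comparison.

Treat the donor as the unit of replication. Average any technical replicates, subtract each donor's control value from each knockdown value, and report the mean differences with confidence intervals. Plot the individual pairs, and state the medium and harvest day.

Report reticulocytes per starting erythroblast alongside the percentages, calculated as the viable harvest times its enucleated fraction, divided by the input. This captures any additional loss from poor growth or survival.

Finally, confirm depletion of the protein and stage the nucleated cells on your existing slides. Accumulation of orthochromatic erythroblasts would point toward a problem with nuclear extrusion, while earlier forms would suggest delayed maturation. An shRNA-resistant rescue would strengthen the claim of specificity.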